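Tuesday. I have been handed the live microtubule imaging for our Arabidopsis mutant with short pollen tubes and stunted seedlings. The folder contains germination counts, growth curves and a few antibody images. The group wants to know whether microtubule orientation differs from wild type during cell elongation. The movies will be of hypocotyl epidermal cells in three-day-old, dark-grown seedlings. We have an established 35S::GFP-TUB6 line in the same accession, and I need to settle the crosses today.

Is there any reason to distrust tagged tubulin here? It causes trouble in Arabidopsis pollen grains, where it stays mostly diffuse even when a pollen isoform is expressed natively in its own mutant. EB1 fusions fail there as well. For movies spanning grains and tubes, I would choose a moderately expressed, LAT52-driven MAP4 microtubule-binding domain with an N-terminal tag. Reports on those pollen markers are mixed, so I would check that choice by immunostaining.

But I am imaging hypocotyl epidermis. These are somatic cells, where GFP-TUB6 incorporates well and shows cortical arrays clearly. Changing to a binding domain would cost time and add a bundling risk. I will use the line we have.

1. I will cross GFP-TUB6 into the mutant and recover mutant and wild-type siblings homozygous for the same insertion, so the labelling is comparable.
2. I will compare their growth with that of unlabelled seedlings, looking for twisting or length changes caused by the marker.
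3. I will stratify the seeds, give them a light pulse and grow them together on vertical plates in darkness for three days.
4. I will mount seedlings gently in water under a dim green safelight and image promptly, because light can reorient the arrays.
5. I will collect short confocal time series at the outer epidermal face in the elongating region below the hook, using identical settings and low laser power.
6. I will confirm that the first images show crisp filaments consistent with antibody staining of this tissue.
7. I will measure filament angles relative to each cell's long axis with genotypes concealed, then compare the groups using seedlings as the replicates.

No new construct is needed. I can sow the parents this afternoon.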